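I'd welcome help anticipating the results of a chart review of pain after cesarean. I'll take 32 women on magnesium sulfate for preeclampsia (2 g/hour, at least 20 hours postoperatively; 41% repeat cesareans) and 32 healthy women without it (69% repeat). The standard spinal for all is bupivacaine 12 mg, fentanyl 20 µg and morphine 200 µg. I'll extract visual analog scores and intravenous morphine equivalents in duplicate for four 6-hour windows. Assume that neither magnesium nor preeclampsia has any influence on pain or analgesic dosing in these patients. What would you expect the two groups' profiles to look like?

With magnesium and preeclampsia assumed to have no influence on pain or dosing, any separation must come from who is in each group or how their pain is recorded. Both receive the same spinal, which should largely set the time course. Bupivacaine and fentanyl fade within a few hours, while intrathecal morphine provides relief for roughly 12 to 24 hours.

The unequal share of repeat cesareans could matter, since adhesions and longer surgery may increase pain, while first cesareans more often follow labor. However, the imbalance is 28 percentage points, so only 28% of any difference between repeat and first operations passes into the group comparison. A one-point gap on a ten-point scale would require repeat surgery to shift pain by about 3.6 points. A plausible shift is roughly one point or less, giving a gap of at most about 0.3, which is smaller than the sampling noise expected with 32 women per group. The same dilution applies to opioid use.

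Visual analog scoring was developed for alert people questioned at set times, and it relies on comparable opportunities to report pain. Women on magnesium are generally able to answer but are checked more often, so their charts could capture more peaks or more comfortable moments. This could bias a window's maximum, but should have little effect on a time-weighted average when both groups have routine assessments. Administered opioid doses are recorded regardless of scoring frequency.

The two profiles should therefore largely overlap. Pain scores and morphine equivalents should be low in the first window and remain modest, probably rising somewhat over 12 to 24 hours as the spinal morphine wanes. Opioid use will be skewed, with many women needing little or none in a given window. Small chance gaps are expected, but the difference in repeat cesareans is unlikely to produce a consistent separation resembling a magnesium effect.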